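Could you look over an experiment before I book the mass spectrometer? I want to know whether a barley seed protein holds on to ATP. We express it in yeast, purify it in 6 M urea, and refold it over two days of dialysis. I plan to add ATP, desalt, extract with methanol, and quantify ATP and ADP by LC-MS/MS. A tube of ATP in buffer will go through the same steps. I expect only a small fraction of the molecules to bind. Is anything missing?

Your only control contains no protein, so it cannot reveal nucleotide brought along from the yeast. ATP and ADP can survive urea and dialysis. Evidence is limited and suggests traces, but traces could inflate a signal as small as yours.

Incubate part of the same batch without ATP, alongside plain buffer, and desalt and extract everything identically. For each nucleotide, subtract the matching protein-free blank and divide by that sample's recovered moles of monomer. Report occupancy with ATP, occupancy without it, and their difference. Claim added binding only if that difference exceeds replicate uncertainty.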